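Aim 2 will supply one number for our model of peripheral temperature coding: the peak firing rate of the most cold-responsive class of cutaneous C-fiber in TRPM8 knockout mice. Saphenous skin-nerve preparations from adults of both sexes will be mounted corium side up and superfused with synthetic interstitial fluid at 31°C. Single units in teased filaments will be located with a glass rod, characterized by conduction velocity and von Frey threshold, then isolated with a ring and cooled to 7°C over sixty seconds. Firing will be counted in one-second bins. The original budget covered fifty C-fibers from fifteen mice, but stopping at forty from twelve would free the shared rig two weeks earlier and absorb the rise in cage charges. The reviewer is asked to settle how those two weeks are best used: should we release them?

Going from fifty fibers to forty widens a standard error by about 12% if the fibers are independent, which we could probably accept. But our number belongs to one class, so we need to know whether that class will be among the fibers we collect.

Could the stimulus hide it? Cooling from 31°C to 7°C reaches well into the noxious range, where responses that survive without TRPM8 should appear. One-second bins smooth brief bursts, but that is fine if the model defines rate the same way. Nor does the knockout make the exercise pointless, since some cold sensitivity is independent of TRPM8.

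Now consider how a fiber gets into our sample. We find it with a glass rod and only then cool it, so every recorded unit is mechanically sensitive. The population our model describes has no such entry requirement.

Would a class be safe from omission even if it did respond to the rod? One making up 3% of those fibers, for illustration, would be absent from forty units about 30% of the time and from fifty about 22%. We could therefore miss the strongest responders through either mechanical insensitivity or rarity, and ten more units would fix neither. Searching many filaments with cold addresses both.

That argument cannot tell us whether such a class exists. Only experiment has indicated that these knockouts retain sparse, mechanically sensitive fibers that peak at roughly three times the rate of ordinary cold responders, though that size is loosely established. They begin firing near 32°C, so our 31°C baseline may also obscure them.

We should keep the two weeks, stop the rod survey at forty, and give the remaining mice to a cold search. With the bath at 34°C, let us pass ice just above the corium without touching it, aiming to screen at least a hundred filaments. We isolate every brisk responder, whether or not it responds to pressure, let it rewarm, and cool it to 7°C over sixty seconds. We analyze these units separately from the rod sample and give the model the strongest class's peak rate, marked as provisional if we find only a few.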